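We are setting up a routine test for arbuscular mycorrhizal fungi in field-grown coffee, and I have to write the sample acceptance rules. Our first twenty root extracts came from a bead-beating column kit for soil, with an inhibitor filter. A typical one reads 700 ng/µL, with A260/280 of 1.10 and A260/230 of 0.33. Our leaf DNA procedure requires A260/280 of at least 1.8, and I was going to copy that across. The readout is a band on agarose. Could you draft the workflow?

Base acceptance on the extraction method and a trial amplification, and record the ratios for information only. The leaf threshold would reject root extracts that are likely to work, because material that distorts a spectrum does not necessarily inhibit polymerase in a diluted sample.

Keep your kit. Bring each extract to a nominal 20 ng/µL, which means a 35-fold dilution for a reading of 700. There is probably less DNA than that, but the target is short and present in many copies. Use 2 µL in 25 µL of Taq mix with AMV4.5NF and AMDGR at 1 µM each. Run 35 cycles of 45 seconds at 95 °C, 45 seconds at 58 °C and 60 seconds at 72 °C.

A clear product near 300 bp with a clean water control is a pass. Otherwise, try stronger and weaker dilutions and add known amplifiable DNA to a parallel tube. A failed spike indicates inhibition, while a successful one points to insufficient target.

Predigestion with proteinase K and β-mercaptoethanol improves ratios but roughly doubles extraction time, with no demonstrated gain in detection. This workflow has had little validation, so check it on your first batch and restrict it to endpoint detection.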